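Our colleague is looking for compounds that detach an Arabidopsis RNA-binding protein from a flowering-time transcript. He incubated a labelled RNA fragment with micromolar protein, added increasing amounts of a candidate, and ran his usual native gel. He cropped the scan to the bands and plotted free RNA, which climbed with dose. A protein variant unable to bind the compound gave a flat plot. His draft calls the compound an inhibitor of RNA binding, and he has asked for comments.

The draft assumes that all RNA outside the free band was in a soluble complex. Some may instead have precipitated with the protein. A compound that keeps the mixture soluble would produce the same rising plot with little effect on affinity. The variant does not resolve this, as a compound that cannot bind can neither displace the RNA nor stabilize the protein. I recommend these revisions.

1. Establish specificity by titrating the protein against the target and an unrelated RNA of matching length. Loss of both without distinct shifted bands suggests aggregation.

2. Recover the uncropped scan, including the wells. Provided RNA input was equal, express free RNA, discrete complex, well material and smear as fractions of the RNA-only lane's total. Subtract their sum from one to obtain the missing fraction. Normalizing within lanes would erase that loss.

3. Plot all five fractions against dose. This matters most for interpreting the existing gel. A shrinking complex that accounts for the freed RNA supports displacement. A constant complex with shrinking well or missing fractions points to solubilization.

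4. Examine tubes of protein with and without RNA, each with and without compound, for both protein versions. Note haze or pellets, and measure how much signal centrifugation removes even from samples that look clear.

5. Determine Kd by a solution method such as thermophoresis after spinning. Collect complete curves with vehicle, saturating compound and a nonbinding analogue. Substantial loss in the spin invalidates the assumed concentrations, so in that event repeat with less protein or altered salt or detergent.

6. Divide the Kd with compound by the Kd with vehicle. Keep the word "inhibitor" only if the increase stands well beyond replicate scatter and any shift from the analogue.

Evidence on how often solubilization mimics displacement is thin, so his interpretation may survive. These checks will show whether it does for this protein.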